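It is easy to conclude that simulated navigation neurons lack the doughnut-shaped activity pattern of real ones, if you examine only their most active moments. Sample randomly, however, and simple simulations improve while recordings deteriorate. High activity probably marks dependable signal in recordings but noise in those simulations.

Bacterial screens can mislead too. Soil strains differ in which carbon source best supports their secretion of iron-capturing compounds, so a succinate-only screen can reject a strain that excels on glucose. In each case, an apparently neutral choice serves some candidates better than others.

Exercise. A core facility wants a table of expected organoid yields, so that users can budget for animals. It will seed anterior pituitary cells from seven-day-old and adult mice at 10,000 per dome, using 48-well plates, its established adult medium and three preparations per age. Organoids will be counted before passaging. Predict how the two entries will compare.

Solution. Cells of different origin face one recipe, so those whose needs it matches less well will be undervalued. The medium corresponds to the sampling rule or carbon source, and neonatal cells to the simulation or glucose-loving strain. The entries will look fairly close, and users will order many more pups than they need.

The analogies suggest varying the medium, but the useful change is specific to this tissue. The adult supplement mixture restrains neonatal organoid formation. Removing much of it leaves adult yield about the same and can put neonatal yield a few dozen times above it.

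The facility should retain RSPO1, EGF, SB202190 and cholera toxin in its base, omitting the other factors. It should run every preparation in both this and complete medium, and list all four measured yields with their recipes.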